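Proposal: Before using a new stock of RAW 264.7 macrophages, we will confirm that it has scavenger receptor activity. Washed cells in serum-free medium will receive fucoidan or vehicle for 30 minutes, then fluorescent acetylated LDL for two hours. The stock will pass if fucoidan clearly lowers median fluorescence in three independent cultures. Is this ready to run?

Review: You are inferring a pathway from the difference that one inhibitor makes. That can fail when the inhibitor also stimulates the measured process enough to cancel the drop. Saturating fucoidan does raise uptake of protein-free polymersomes in these cells without serum, for unknown reasons, so its effect on coated polymersomes has to be judged against bare ones.

Your ligand, however, is acetylated LDL. It binds scavenger receptors directly, enters macrophages mainly through them, and is the textbook example of a ligand whose uptake fucoidan strongly suppresses. The net response of working cells is therefore already established, and your pass criterion asks only whether this stock shows it.

Run the plan as written. Subtract the usual cell-only background, compare fucoidan with vehicle within each culture, and accept the stock if the signal clearly falls.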